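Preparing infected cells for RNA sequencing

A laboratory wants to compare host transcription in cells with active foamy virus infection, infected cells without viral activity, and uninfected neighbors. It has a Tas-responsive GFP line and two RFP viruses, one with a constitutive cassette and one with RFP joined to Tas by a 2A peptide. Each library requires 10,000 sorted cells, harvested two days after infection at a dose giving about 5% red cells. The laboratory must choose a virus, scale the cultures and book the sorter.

The marker's promoter determines whether these populations can be separated at all. Tas expression begins at a weak internal promoter, and even in permissive cultures roughly nine in ten marked cells may show no Tas activity. With the 2A virus, such cells are colorless and contaminate the supposedly uninfected library.

1. Choose the constitutive virus. Define double-positive, RFP-only and double-negative gates using uninfected and single-color controls.

2. Run a low-multiplicity pilot to measure the red fraction f and the green share of red cells p. Use p = 0.1 for provisional budgeting only, since it derives from one construct, line and time point. With k double-positive events, its relative standard error is about sqrt((1 − p)/k), so 400 events give about 5%.

3. Calculate the input as N = k/(f × p), now setting k to the library requirement. Here 10,000/(0.05 × 0.1) is two million cells before sorting losses. Assuming that half the infections were active would suggest 400,000 cells and yield only 2,000 of those needed.

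4. Divide N by the expected recovery to size the culture, and divide that total by the sorting rate to estimate the booking.

5. Repeat the calculation for any treatment, recording both RFP titer and p. An inhibitor of the internal promoter may leave plenty of red cells but very few green ones. At p = 0.01 and unchanged f, the input becomes twenty million.

6. Validate the indicator with linked RFP and Tas expressed constitutively from an unrelated vector. Most red cells should become green, although this control may deliver more Tas than infection does.

7. Confirm that an integrase inhibitor added at 24 hours leaves the 48-hour proportions unchanged, so that recent secondary infections are not filling the RFP-only gate.

8. Label the libraries by fluorescence. The RFP-only sample may reflect silent genomes, defective genomes or cassette effects, and it cannot be presented as a latency signature without evidence of reactivation.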